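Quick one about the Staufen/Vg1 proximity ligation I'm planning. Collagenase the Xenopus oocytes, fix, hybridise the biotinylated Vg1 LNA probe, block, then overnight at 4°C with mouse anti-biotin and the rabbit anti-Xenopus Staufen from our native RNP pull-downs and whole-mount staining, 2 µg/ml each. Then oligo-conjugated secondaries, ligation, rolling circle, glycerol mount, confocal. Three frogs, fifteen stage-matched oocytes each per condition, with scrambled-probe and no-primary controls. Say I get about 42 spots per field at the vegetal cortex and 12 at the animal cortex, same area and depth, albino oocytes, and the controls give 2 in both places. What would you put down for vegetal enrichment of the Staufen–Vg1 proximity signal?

I have equal areas and depths at the two poles, with a background of 2 spots at each. Subtracting that leaves 40 vegetal and 10 animal, so I want to check whether anything makes those counts unfair to compare.

My first thought is unequal detection. Pigment would normally hide animal spots, but these oocytes are albino, and collagenase removes the follicle cells that could obstruct reagents. The animal cortex would have to lose three quarters of its spots relative to the vegetal cortex to create this difference, which is implausible at matched shallow depths. If anything, the larger vegetal yolk platelets and merging of crowded spots would slightly reduce the ratio.

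Endogenous biotin could also attract the anti-biotin antibody, particularly in mitochondria-rich regions. But the scrambled-probe control contains that same biotin and both primaries, and it gives only 2 spots at either pole, so that cannot account for an extra 30.

Then I consider whether the rabbit antibody is reporting Staufen. Its use in both native pull-downs and whole-mount staining is reasonable support for recognition in complexes and in fixed oocytes. Some chance proximity is possible wherever Vg1 is abundant, and these controls don't measure it. That would matter for a claim about direct binding or Staufen occupancy per transcript, but it doesn't change how the measured signal is distributed.

I would put down about fourfold vegetal enrichment of the background-corrected Staufen–Vg1 proximity signal, from (42 − 2)/(12 − 2), with the uncorrected ratio being 3.5. I would calculate it for each frog and report the spread across the three, bearing in mind that the enrichment may simply follow the greater amount of Vg1 at the vegetal cortex.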